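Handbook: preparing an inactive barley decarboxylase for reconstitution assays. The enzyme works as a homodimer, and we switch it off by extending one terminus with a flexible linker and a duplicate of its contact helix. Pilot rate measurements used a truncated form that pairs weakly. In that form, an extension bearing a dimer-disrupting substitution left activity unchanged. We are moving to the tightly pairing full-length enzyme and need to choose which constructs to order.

Order a scrambled-helix extension as the negative control for the full-length enzyme.

1. Shuffle the helix so that its contact residues fall out of register, preserving composition and linker. A single substitution can leave enough affinity for complete inhibition, because the extension is held against an intact site.

2. Check that the linker still allows the native helix to dock in its usual orientation, since restoring the missing region may move the terminus.

3. Measure unfused, native and scrambled versions at equal concentrations in the final buffer with any activator. Repeat whenever these conditions change. The pilot does not validate the point mutant here, as tighter pairing may also mean tighter binding of the extension.

4. Call the block specific if the native version inhibits and the scramble matches unfused enzyme. Inhibition by the point mutant would suggest leftover binding.

5. If the scramble inhibits, try another shuffle and a linker-only version to separate chance binding from fusion damage.

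This advice rests on one unrelated enzyme, so do not skip step 3.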